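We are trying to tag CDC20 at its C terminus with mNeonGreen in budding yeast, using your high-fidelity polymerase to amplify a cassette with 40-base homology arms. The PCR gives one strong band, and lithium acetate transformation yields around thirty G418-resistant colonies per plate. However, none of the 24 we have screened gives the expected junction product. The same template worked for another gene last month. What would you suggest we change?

I would move the tag to the N terminus. Cdc20 is essential and ends in a conserved IR tail that helps it bind the APC/C. A C-terminal fusion can impair it, favouring colonies with the marker integrated elsewhere. Your strong band and earlier success make the polymerase an unlikely cause.

Insert mNeonGreen and a flexible linker of about ten residues just after the start codon, keeping the native promoter. Use Cas9 with a donor that destroys the guide site, or URA3 pop-in/pop-out.

There are also two ordinary causes to consider:

- Targeting may be poor with 40-base arms, especially if your strain already carries an MX cassette that the new marker can replace. Check that the colonies retain their existing markers, and extend the arms to 300 to 500 bp.
- The junction PCR may be failing. Retest a few colonies and the parent with primers flanking the insertion site. A wild-type band in a haploid confirms that the locus is untouched.

To distinguish a harmful tag from poor targeting, transform your current cassette into a diploid. Correct heterozygotes that yield dead or sick tagged spores implicate the fusion, whereas no correct integrants points to targeting or primer design.

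Sequence the new allele and check growth and nocodazole arrest. Expect a faint nuclear signal that peaks in mitosis, so do not reject clones because their G1 cells are dark.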